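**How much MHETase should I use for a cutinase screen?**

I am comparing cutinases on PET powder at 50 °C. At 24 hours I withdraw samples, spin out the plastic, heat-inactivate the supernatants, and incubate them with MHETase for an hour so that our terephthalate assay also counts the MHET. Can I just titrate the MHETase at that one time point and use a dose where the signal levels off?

A single-time titration is standard, and its weakness appears when MHETase shares the digest: it can slow PET breakdown early and relieve inhibition only late, making the best dose time-dependent. Evidence for that is mixed, so check time courses with and without MHETase if you ever combine them.

Your MHETase meets only inactivated, plastic-free supernatant, so there is no depolymerization to disturb. Go ahead. Titrate it on your most concentrated sample, choose a dose comfortably on the plateau, subtract an enzyme blank, and confirm that an MHET standard converts completely within the hour.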